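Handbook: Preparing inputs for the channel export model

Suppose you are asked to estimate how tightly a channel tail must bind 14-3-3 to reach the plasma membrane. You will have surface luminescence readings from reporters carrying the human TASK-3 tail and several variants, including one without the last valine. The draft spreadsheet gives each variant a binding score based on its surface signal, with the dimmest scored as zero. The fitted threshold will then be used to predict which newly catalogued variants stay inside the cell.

1. Remove the binding scores derived from surface signal. The valine deletion loses most surface expression, yet its phosphopeptide binds most isoforms at low micromolar concentrations. It is also poorly phosphorylated. Scoring it as zero would put a false affinity into the fit and hide a second variable, and every prediction would inherit both errors.

2. Obtain each tail as a labelled synthetic phosphopeptide, with an unphosphorylated counterpart as its control. Synthesis supplies the phosphate however poorly a kinase would handle that variant.

3. Measure fluorescence polarization with 10 nM peptide and 1 nM to 100 µM 14-3-3, always including the parent on the plate. Fit fraction bound = C/(Kd + C), where C is free 14-3-3, which is close to the total when protein greatly exceeds peptide. These Kd values replace the old scores.

4. Repeat with several isoforms and keep their values separate. Expect the deletion to bind severalfold to roughly twentyfold more weakly than the parent, except with sigma, where binding becomes unmeasurable. Sigma alone would bring the false zero back.

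5. Measure cellular phosphorylation for its own column. Run parent, variants and a serine-to-alanine reporter on one Phostag gel, with and without phosphatase; 75 µM Phostag is workable. Divide the phosphatase-sensitive shifted signal by the total reporter signal. Much of the deletion will be unphosphorylated, and that portion cannot bind detectably.

6. Anchor the nonbinding end of the model with serine-to-alanine, because it cannot acquire the phosphate that binding requires.

7. Keep TASK-1 data out of this fit. Its tail functions despite binding most isoforms more weakly than the TASK-3 deletion does. TASK-3 may need tighter binding because it binds the COPI retrieval coat more strongly.

8. Estimate the affinity threshold from variants that are phosphorylated like the parent. Enter the valine deletion with its measured Kd values and phosphorylated fraction, and exclude it from the affinity-only fit.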